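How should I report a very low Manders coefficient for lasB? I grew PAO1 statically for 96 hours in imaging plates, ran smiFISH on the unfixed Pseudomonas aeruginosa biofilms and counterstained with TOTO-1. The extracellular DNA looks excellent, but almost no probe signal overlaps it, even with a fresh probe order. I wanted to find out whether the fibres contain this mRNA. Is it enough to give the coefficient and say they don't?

Not yet, because you would get that picture even if they did. The DNA in native fibres masks the associated mRNA, and fresh probes face the same obstacle. The fix is a limited digest before hybridisation.

1. Prepare RNase-free DNase I at 0, 0.02, 0.05 and 0.1 mg/mL in 100 mM Tris (pH 7.5) and 25 mM MgCl2, plus CaCl2.
2. Leave each on a separate well for 30 minutes at 37°C, then rinse once in nuclease-free water.
3. Equilibrate for 15 minutes at 22°C in fresh 40% formamide/1× SSC, and probe overnight at 37°C in darkness.
4. Wash gently and apply 2 µM TOTO-1 for 15 minutes.

Now recalculate Manders as thresholded probe intensity within DNA-positive pixels divided by total thresholded probe intensity. Look at brightness and fibre breakage too. You want the least enzyme that gives convincing signal along connected fibres, typically 0.05–0.1 mg/mL, although fraying starts around the upper end.

Put scrambled and FLAP-only controls through the same digest. Report the dose beside your coefficient, since the number depends strongly on it.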